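# Trace Triton X-100 lowers cytoplasmic background in nuclear transport assays

When you image nuclear import or export of recombinant cargo in permeabilized cells, cytoplasmic background can obscure the result. In semi-permeabilized HeLa cells given a GST-NES-NLS cargo and stained for GST, 0.01% Triton X-100 in the transport mix lowers this background. Nuclei still exclude antibodies and accumulate cargo at this dose. Keeping all detergent out for fear of opening the nuclear envelope therefore gives up a useful way to clean up the image.

The background is probably cargo sticking non-specifically to cytoplasmic remnants, with Triton suppressing that sticking. Antibodies stay out of the nuclei because Triton's effect on the envelope depends on dose: 0.25% lets them in, whereas 0.01% does not.

Include 0.01% Triton X-100 in the import mix, and in the export mix if you follow cargo back out. Expect lower background, without counting on its complete removal. Triton works slightly better by eye than 1% BSA, which is a reasonable fallback. That is 10 mg/mL BSA, so don't assume that 0.1% will do the same job.

To check the benefit, load cargo side by side with no blocker, 1% BSA and 0.01% Triton. Look for cytoplasmic signal that falls while nuclear signal holds. To verify integrity, stain for an intranuclear protein such as PARP after the full incubation, omitting the usual detergent step during staining. Nuclei should stay unstained after 0.01% Triton and stain in a 0.25% positive control. This tests only the barrier to antibody-sized molecules, so also check that unfixed nuclei exclude a cargo-sized dextran. If it enters only with Triton, lower the dose or use BSA.

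The benefit holds for this immunostained cargo at 1 µM in HeLa cells, loaded for 60 minutes at room temperature with purified transport factors. Check first with other cells or cargoes, directly labelled cargo, mixes containing cytosol, and warmer or longer incubations. If absolute transport rates or passive permeability matter, don't assume that Triton leaves them unchanged.

A detergent-free mix is still right when background is already negligible, or when Triton fails to reduce it in your system. When cytoplasmic background is a problem, include 0.01% Triton and verify nuclear integrity.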